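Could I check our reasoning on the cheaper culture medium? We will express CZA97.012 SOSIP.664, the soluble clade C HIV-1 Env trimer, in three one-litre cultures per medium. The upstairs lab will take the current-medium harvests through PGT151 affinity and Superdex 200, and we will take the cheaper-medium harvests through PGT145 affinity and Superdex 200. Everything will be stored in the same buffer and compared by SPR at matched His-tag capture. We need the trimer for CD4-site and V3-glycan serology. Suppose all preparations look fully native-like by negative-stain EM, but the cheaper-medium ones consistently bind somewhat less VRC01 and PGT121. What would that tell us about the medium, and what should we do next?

The trimer leaves the cells as a mixture of molecules differing in glycan occupancy, glycan processing and conformation. The medium could shift that mixture, and both antibodies could notice, since PGT121 contacts glycans at the V3 base and VRC01 must get past those around the CD4 site.

The harvests then go to different labs and over different antibodies. PGT151 selects a cleaved gp120–gp41 interface with suitable complex glycans, whereas PGT145 selects a closed apex with suitable glycans around N160. Whatever binds poorly is discarded unmeasured, so identical harvests could yield different populations. Elution conditions and time before buffer exchange could add further differences. All of this changes together with the medium, and three cultures per arm would simply reproduce the bias.

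The later steps cannot undo that selection. Superdex 200 removes aggregates and smaller species but barely separates trimer glycoforms. A common buffer removes a storage difference, and matched His capture makes unequal loading unlikely, but neither equalises the fraction carrying an accessible epitope. Negative-stain EM argues against gross misfolding without resolving glycans or subtle conformational differences. Nor does it help that your test epitopes lie away from the purification epitopes, because glycan processing and conformation can be correlated across a trimer.

The result would show that the preparations differ, without establishing that the medium is responsible. I am sure the comparison is confounded, though column selection remains an unproven cause. Before judging the cheaper medium, purify three fresh harvests from each medium side by side in one lab, all by the same PGT151 and Superdex 200 protocol, then repeat the SPR.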